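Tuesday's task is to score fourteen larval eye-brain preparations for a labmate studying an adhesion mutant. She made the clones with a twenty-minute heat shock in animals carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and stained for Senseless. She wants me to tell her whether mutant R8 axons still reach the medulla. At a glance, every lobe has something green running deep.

I can't call those fibers R8 yet. Bolwig's nerve should light up even with Gal80 present, and it also passes the lamina, so it could make stalled R8 axons look successful. In each stack I'll first set aside the bundle that travels through the stalk but has no cell bodies in the disc. Then I'll score only axons traced from green, Senseless-positive disc cells. Since the nerve's labeling is only lightly documented, I'll also dissect unshocked siblings carrying every transgene, expecting one green bundle and no retinal growth cones.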